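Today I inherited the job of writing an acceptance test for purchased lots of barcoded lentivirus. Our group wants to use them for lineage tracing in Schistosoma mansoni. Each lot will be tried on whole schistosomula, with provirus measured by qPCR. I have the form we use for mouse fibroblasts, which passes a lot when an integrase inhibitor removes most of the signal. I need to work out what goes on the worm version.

The pass mark depends on a drug working inside an intact worm, and that could make me reject good lots. Schistosomula can give full provirus signal under an integrase inhibitor, AZT or even activation-independent nevirapine while integration proceeds. Support for this is narrow, so I'll keep an unscored inhibitor well, with fibroblasts to check the reagents.

My first requirement will be loss of signal on heating. Each DNase-treated lot gets a dose-matched partner kept at 65°C for two hours, whose early and late cDNA must be near background at 24–48 hours. The active portion must also clearly lead in relative provirus, meaning retrotransposon-anchored preamplified copies over equally diluted, unamplified copies, with two independent anchor sets.

My second requirement will be junction reads showing the vector end and at least 30 uniquely placed worm bases at mapping quality 30. After deduplicating and merging within 250 bases, I'll log direct joins between the terminal CA and host DNA separately. They mark integrase activity and will probably be a small minority. A pass will say nothing about expression.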